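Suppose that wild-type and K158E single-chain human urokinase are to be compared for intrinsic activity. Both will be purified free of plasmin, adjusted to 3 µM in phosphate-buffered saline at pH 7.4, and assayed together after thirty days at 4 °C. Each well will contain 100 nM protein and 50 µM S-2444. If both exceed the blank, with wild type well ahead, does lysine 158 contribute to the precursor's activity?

Activation by plasmin is the usual objection, but these preparations contain none.

Less conspicuous is the interval during which nothing restrains the proteins. Molecules can go on changing after purification, and withstanding one challenge says little about another. Heat-tolerant HIV vaccine proteins, for example, can lose their antibody binding over days in a warm adjuvant mixture, through an unknown process.

Here the later form is two-chain enzyme, which is far more active than its precursor. Both rates would be too high, and a difference in ease of activation would look like a difference in intrinsic catalysis.

Neither rate can therefore be assigned to the single chain. Urokinase appears to cleave its own precursor after residue 158, even when that residue is glutamate. Over such a month, expect roughly a tenfold gain for wild type and, less certainly, threefold for K158E. Prepare both anew, measure them fresh, and store them with 10 mM benzamidine. Begin every session with size exclusion to remove the inhibitor, then assay immediately. If fresh protein matches the blank, report only an upper limit.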